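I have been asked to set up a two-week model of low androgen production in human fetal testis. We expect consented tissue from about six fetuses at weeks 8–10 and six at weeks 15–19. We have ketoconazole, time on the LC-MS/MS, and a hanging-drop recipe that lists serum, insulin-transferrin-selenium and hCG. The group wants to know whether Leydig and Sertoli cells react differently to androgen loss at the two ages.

The tissue has to become deficient, so the hCG in that recipe needs to come out. It looks like insurance for the controls, but it can mask ketoconazole's effect, plausibly by pushing synthesis through a partial enzyme block. Even my older tissue should make enough testosterone unaided to show inhibition over two weeks.

1. I will use MEMα with 10% fetal bovine serum, 2 mM glutamine, 2 mM pyruvate, and 1× each of insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin, adding no hCG or LH.
2. I will split each fetus between vehicle and 1 µM ketoconazole. A separate arm gets 1 IU/mL hCG to confirm responsiveness, and another gets 1 µM flutamide to check specificity by blocking the androgen receptor. All will contain 0.1% DMSO.
3. I will culture 1 mm³ fragments in 40 µL hanging drops for 14 days, replacing all medium every 48 hours and pooling it per fragment. Pooling gives me assay volume but hides transient changes.
4. I will measure testosterone and androstenedione, calculate percentage suppression as 100 × (1 − treated/mean vehicle value from the same fetus), and run paired tests within age groups.
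5. Results differ between laboratories, so I must confirm suppression at both ages first. I expect to lose about two thirds of testosterone in younger tissue and a third or somewhat more in older tissue. If suppression is weak, I will pilot doses while checking cords, cleaved PARP and BrdU, since 10 µM can disrupt cords.
6. I will then measure secreted INSL3, AMH and inhibin B, because normal staining can conceal altered function.

If only the younger tissue reacts, weaker suppression in the older tissue remains a possible explanation. If we later need hCG, I will compare vehicle and ketoconazole with and without it, and keep it only if suppression persists.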